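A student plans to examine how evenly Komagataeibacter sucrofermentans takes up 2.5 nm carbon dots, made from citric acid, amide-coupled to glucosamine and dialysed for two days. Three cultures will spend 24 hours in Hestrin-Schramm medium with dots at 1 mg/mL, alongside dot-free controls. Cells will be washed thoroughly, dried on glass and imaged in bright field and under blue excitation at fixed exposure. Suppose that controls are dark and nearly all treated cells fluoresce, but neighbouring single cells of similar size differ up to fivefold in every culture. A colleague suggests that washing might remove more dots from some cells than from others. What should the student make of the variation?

Following the dots from flask to image helps here. Two days of dialysis should remove most free fluorophore, and the cells then share a plentiful supply of dots for 24 hours. At harvest, some cells stay behind in the cellulose, so your images represent the recoverable single cells. That limits the population described without creating differences within it.

Washing next removes free and loosely bound dots. To produce your spread from equal loading, it would have to strip at least 80% from one cell while sparing another in the same suspension. Those cells experience the same liquid for the same time, so uneven handling is an unlikely explanation, especially in every culture. If they retain dots differently, that is itself a property of the cells.

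Drying could redistribute residual dots or alter their emission, but it mainly produces rims and patches. Like uneven illumination, it should affect similarly sized neighbours much alike, falling well short of fivefold.

I would read this as real cell-to-cell variation: nearly all the sampled cells accumulate dots, but unevenly. Report the distribution of background-subtracted fluorescence per cell as uptake and retention, bearing in mind that these images cannot separate internalised dots from tightly surface-bound ones.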